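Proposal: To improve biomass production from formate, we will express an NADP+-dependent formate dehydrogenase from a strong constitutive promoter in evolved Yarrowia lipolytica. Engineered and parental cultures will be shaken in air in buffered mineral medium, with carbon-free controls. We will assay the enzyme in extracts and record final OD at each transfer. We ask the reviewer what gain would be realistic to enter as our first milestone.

Review: This design increases the supply of reduced carriers while the substrate itself obstructs respiration. Cells in that state can divert electrons into harmful oxygen chemistry, and lose as much through damage as they gain in biosynthetic capacity.

Formate supplies the obstruction, at complex IV, and your enzyme supplies the additional NADPH. The exact route to further reactive oxygen species (ROS) is unsettled, but little or no gain is a realistic result, even with excellent activity in extracts. The milestone would then fail, and NADPH would wrongly appear irrelevant.

I would promise a test instead of a number. An added NADPH source can mask its own value by raising ROS, though labs disagree and in several microbes without formate it lowers them. Establish which applies by measuring ROS and growing both strains, three clones or more, with and without 10 mg/L butylated hydroxytoluene at equal solvent.

Define success under protection as the engineered strain exceeding the parent, and doing so by a larger ratio than without protection. Confirm any rescue by a different route, such as six hours of preculture with 10 µM menadione to induce the cells' own defences. If both agree, keep the construct, and make the next milestone its combination with cytosolic superoxide dismutase or glutathione reductase.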